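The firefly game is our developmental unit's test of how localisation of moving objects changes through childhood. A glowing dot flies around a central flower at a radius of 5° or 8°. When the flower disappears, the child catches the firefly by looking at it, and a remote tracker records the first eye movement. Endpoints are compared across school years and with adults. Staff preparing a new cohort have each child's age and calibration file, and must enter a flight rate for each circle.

1. **Base the rate on saccade gain.** Gain is amplitude divided by orbit radius. Adults can track about 2 rev/s attentively, but their saccades fall short much sooner. A child who follows the firefly perfectly may still miss it, and a difference in saccade programming could pass for perceptual development.

2. **Convert proposed rates to path speed.** Use v = 2πRf, with R in degrees and f in rev/s, because gain across radii roughly follows 0.39 + 0.56 exp(−0.010v). At 1.5 rev/s on our larger circle, expect only about two thirds of the required amplitude.

3. **Record the lowest usable gain, g.** Accuracy fades gradually, so this is a design decision. Calculate v_max = −100 ln[(g − 0.39)/0.56]. Our default of 0.85 allows about 20°/s.

4. **Enter no more than v_max/(2πR).** This means 0.64 rev/s at 5° and 0.40 at 8°. Use 0.40 when rates must match, because the outer firefly covers more distance per lap.

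5. **Pilot every age group.** The constants come from limited data and may not suit children. Include motionless fireflies and rates above and below each ceiling. Hide the firefly once the saccade begins, to limit adaptation. Save misses as well as catches, or the undershoot will be filtered out.

6. **Refit and adjust.** Give participants random effects and check whether radius improves prediction beyond path speed, since that scaling remains tentative.

7. **Review individual gain and velocity.** Group means can conceal a struggling child. Fit peak velocity = a√amplitude on motionless trials and flag moving trials beneath it.

8. **Score angle and amplitude separately.** Lag and undershoot are different errors. Reference values are an 80 ms lag (at 12°, up to 0.5 rev/s, and variable above that) and an angular standard deviation of √[6.5² + (360f × 0.087)²] degrees.

9. **Keep stationary goals off the orbit.** Aiming at a leaf would largely restore gain, but the endpoint would then locate the leaf.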